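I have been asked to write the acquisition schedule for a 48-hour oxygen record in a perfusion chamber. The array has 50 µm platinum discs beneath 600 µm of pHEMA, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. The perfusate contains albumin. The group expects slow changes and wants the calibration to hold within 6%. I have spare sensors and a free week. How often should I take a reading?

My first thought is to wait a few minutes for oxygen to recover, but that would not keep the sensitivity steady. Repeated pulses can make these electrodes read higher, by around 65% a day at 2-minute spacing and around 3% at hourly spacing. What I really have to choose is how many pulses to spend.

I will begin with interval ≥ kT/E, where k is percentage drift per pulse, T is duration and E is the percentage drift I can accept. Taking k as 0.1 gives 0.1 × 2,880 / 6 = 48 minutes. Hourly readings fit, and I lose little by using them, because this gel needs nearly 40 minutes to register 90% of a step.

That k rests on little evidence, and two days is an extrapolation, so I need my own value. I will run at least three sensors at 48 minutes and another three hourly for the full 48 hours, in protein-free buffer at fixed oxygen and temperature. I will average the last 5 seconds of each pulse, regress the magnitude against time in minutes, and calculate k = 100 × slope × interval / initial magnitude. Similar values would support counting pulses, though only over this narrow range.

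If either the drift or the spread between sensors is too large, I will lengthen the interval. I cannot count on subtracting one common trend afterward, since heavily pulsed sensors move apart.

The albumin needs a separate test, using sparse pulses and a buffer control. Fouling could remove about a fifth of the signal in a day and conceal the gain from pulsing.

Finally, I will take air-saturated readings before and after the real run. An increase would point to pulsing and a decrease to fouling, while no change could mean that the two had cancelled.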